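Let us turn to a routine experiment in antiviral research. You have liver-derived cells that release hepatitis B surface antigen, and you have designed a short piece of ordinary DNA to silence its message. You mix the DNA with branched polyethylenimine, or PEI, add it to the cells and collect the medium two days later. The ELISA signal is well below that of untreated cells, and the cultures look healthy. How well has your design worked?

Before you answer, make a second complex with DNA that targets nothing, and use that as your baseline. Give it the same length, the same strandedness, the same backbone, the same dose and the same mass ratio of PEI to DNA.

Why go to that trouble? Two ingredients that do nothing separately can do something together. With DNA of thirty to forty bases in branched PEI, be prepared to lose about half your surface antigen with no targeting at all. Around twenty bases the loss depends on dose, and around ten you should expect none. Your usual controls, the polymer alone, the naked oligo and a plasmid transfection, will all look clean. Viability and e antigen can look perfect too. Shuffling the bases will not abolish the effect, which is why a shuffled sequence in PEI lets you measure it.

Next, titrate the two complexes side by side. Do not count on diluting the problem away, because with longer oligos it may barely change with dose.

Now do the arithmetic. Specific knockdown is one minus the targeting signal divided by the control signal. Imagine that your design leaves twenty percent and the control leaves fifty. Your sequence gets credit for sixty percent, although you might have claimed eighty. We are assuming that the effects multiply, so show your readers the twenty and the fifty.

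Then switch carriers, and use a fluorescent oligo to confirm that DNA still gets in. Favor a carrier whose control resembles untreated cells.

Finally, assay viral RNA and e antigen. A design meant to destroy RNA should lower its transcript against the matched control. If only surface antigen falls, and only with PEI, suspect the complex. Never normalize to e antigen without proving it stable, because in some models it falls too.

The evidence here is slim, the mechanism is unproven, and linear PEI, siRNA and modified backbones remain open questions. Your own control wells must tell you what applies.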